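Dear student,

Whenever a substance can vanish in two ways, its loss exaggerates either one.

Hydroponic growers meet this with manganese. Much of what leaves the nutrient solution never enters the plants, possibly because it precipitates or microbes oxidise it. Only analysing the tissues tells them what the crop took.

Enzymologists meet it when they follow respiratory complex I by NADH loss. Yeast preparations can carry a second enzyme, NDH2, that also spends NADH, so dead mutants look active. In both cases the loss is real, but the credit is misplaced.

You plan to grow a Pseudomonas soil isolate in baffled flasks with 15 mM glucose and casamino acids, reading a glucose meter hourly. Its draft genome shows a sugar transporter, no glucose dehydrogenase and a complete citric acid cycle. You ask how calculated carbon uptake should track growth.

I suspect it will run ahead. Glucose is your manganese or NADH, uptake is the process you want, and oxidation to extracellular gluconate is the possible second drain. The meter could announce starvation while most of the carbon is still dissolved.

Take no comfort from the genome. Burkholderia cultures lacking that same annotation can hold 30–90% of their glucose as gluconate, consuming it later. Your isolate needs its own check, and here the missing material is easy to look for. Assay glucose, gluconate and any 2-ketogluconate in each supernatant, sampling closely as glucose runs out. Calculate carbon consumed as six times the decline in their sum.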